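Dear student,

A quick look at phosphate absorption in mouse jejunum suggests that, with the carriers saturated, the flux must be diffusion. That is a mistake, since saturated carriers go on working. Reversing the gradient helps reveal how much of the traffic diffusion can really claim.

Consider also the DNase I stain for actin monomers in neurons. It sticks to filament ends and mitochondria as well, probably flattening the apparent contrast between a growing tip's edge and centre. Washing out soluble actin shows what remains. Each reading exaggerates its supposed source until you test which part behaves as that source should.

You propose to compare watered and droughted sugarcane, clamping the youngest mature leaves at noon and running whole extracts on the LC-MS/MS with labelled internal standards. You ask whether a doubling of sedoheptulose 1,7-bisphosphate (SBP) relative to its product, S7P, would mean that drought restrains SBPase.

Your SBP reading resembles the total flux and the total fluorescence, with photosynthetic SBP as the component you hope dominates. In maize and cassava, much of that reading acquires no carbon from ¹³CO₂. Nobody knows whether a dormant pool or a second compound is responsible, and internal standards correct for neither. I suspect sugarcane may be similar. If so, drought could shrink both active pools equally while a fixed surplus propped up SBP, raising your ratio with no special restraint at SBPase.

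You cannot reverse or wash out anything here, so let labelling be your test. Give both groups ¹³CO₂ at ambient concentration, keeping their light and temperature, and sample from ten seconds to sixty minutes. Should SBP label as fully as S7P, use the totals. Otherwise multiply each by one minus its unlabelled fraction at the plateau, and see whether the doubling remains. That correction is still an estimate, so send me both ratios.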